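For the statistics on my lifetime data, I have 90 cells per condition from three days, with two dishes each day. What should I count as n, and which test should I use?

Count n as three independent experiments and, for two conditions measured on the same days, use a two-tailed paired t-test on the day means. Average the cells within each dish, then average the two dishes, giving one value per condition per day. Cells in a dish share their staining and handling, and dishes on one day usually share a culture, so treating all 90 cells as independent would make the p-value far too small.

Pairing matters because it removes day-to-day shifts in baseline. With more than two conditions, use a one-way ANOVA with day as a blocking factor, followed by Dunnett's test against the control. If the conditions were measured on different days, use Welch's t-test, bearing in mind that day effects could then mimic a treatment effect. Avoid the Wilcoxon test here, since three pairs can never give a two-sided p-value below 0.25.

A mixed model is a good alternative if cell numbers are very uneven or you want to include a covariate such as cell area. Use condition as a fixed effect, with random effects for day, day by condition, and dish. With only three days, those variances are poorly estimated, and for balanced data it usually gives much the same answer as the paired test.

For the figure, show the cells as faint points coloured by day, overlay the day means, and join each pair with a line. Report the mean difference in nanoseconds with its 95% confidence interval. The legend could read "n = 3 independent experiments, two dishes per condition per experiment, 90 cells per condition in total".

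Three pairs give limited power: the mean difference must be about 2.5 times the standard deviation of the daily differences to reach p < 0.05. A nonsignificant result therefore doesn't show that there's no effect. If you need more precision, extra days will help much more than extra cells, but decide on the total beforehand, typically five or six.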